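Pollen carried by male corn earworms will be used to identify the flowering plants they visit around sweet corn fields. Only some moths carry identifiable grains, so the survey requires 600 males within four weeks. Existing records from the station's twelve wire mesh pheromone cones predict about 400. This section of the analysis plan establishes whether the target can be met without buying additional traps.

Feasibility will be judged after covering cones and collectors with white cheesecloth, keeping entrances and funnels open. Extrapolating old records would overlook visibility, since night-flying males seem to find bright traps more easily than gray ones.

The required increase of half is plausible, but the benefit is inconsistent and needs local confirmation. Identically baited covered and uncovered traps will therefore alternate positions nightly in six blocks. Each catch will be reported raw and divided by its block's total that night. If covering helps, all twelve will be covered, and their combined yield will decide any purchase.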